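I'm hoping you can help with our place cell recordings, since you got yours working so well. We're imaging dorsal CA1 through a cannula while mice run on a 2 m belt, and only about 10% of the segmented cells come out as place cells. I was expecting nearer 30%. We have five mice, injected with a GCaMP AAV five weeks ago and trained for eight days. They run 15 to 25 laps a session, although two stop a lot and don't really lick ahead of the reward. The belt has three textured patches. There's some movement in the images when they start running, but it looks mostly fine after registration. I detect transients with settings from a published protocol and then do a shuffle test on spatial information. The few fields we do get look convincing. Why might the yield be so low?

My best bet is behaviour. Eight days is fairly short training, and CA1 maps are weaker in mice that stop often and don't anticipate reward. With only 15 to 25 laps, the shuffle test also misses real fields. I'd train for another week or two, check water restriction and head position, and aim for 40 or more smooth laps with slowing and licking before the reward.

Next is the analysis, since finding only convincing fields suggests strict criteria. Published transient settings may not suit your indicator, frame rate or noise, so overlay detections on raw traces and try thresholds of 2 to 3 SD. If your GCaMP is jGCaMP8f, a borrowed ΔF/F floor may reject real events, as its fast decay can give smaller peaks at 30 Hz than jGCaMP7f despite larger single-spike responses. That may not hold in CA1, so see whether the overlay shows clear transients below the floor. Use only frames above about 2 to 5 cm/s, bins of around 5 cm, and 1,000 circular shifts with a 95th percentile cutoff, treating real and shuffled data identically. Check your denominator too, because many papers count only active cells.

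Third, three patches is sparse for 2 m. Try six or so distinct cues, added now so the belt becomes familiar during training, and reset position every lap so that slippage doesn't smear the fields.

Axial motion is less likely, but registration won't fix it. If cells abruptly brighten or dim together at running onset, check the headplate and clamp. While you're looking, check for widespread filled nuclei or slow travelling calcium waves, which would point to overexpression and call for a lower titre in new mice.

Your existing data should separate these in an afternoon. Calculate yield per mouse among cells with at least a few running transients. If the three better runners approach 25 to 30%, concentrate on training. If all five are low, look for rejected cells with matching fields on odd and even laps, as plenty of those would implicate the test or lap count. If tuning is really absent, enrich the belt, then try your best mouse on a neighbouring lab's working setup.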